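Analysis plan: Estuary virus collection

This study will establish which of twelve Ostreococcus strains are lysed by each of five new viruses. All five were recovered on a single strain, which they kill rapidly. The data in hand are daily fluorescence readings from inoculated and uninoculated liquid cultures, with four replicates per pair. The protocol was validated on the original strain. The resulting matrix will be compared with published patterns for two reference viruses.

Every existing score comes from liquid, and validation used only a highly susceptible host. Such a host tends to lyse in any format, whereas less susceptible strains may clear only in soft agarose. The current matrix could therefore substantially understate host range, however well replicates agree. Because liquid-only lysis also occurs occasionally, all pairs will undergo both assays, including the reference viruses.

Lysates, starter cultures, illumination and temperature will be matched. Three outcomes will be reported separately.

- Plate lysis will be graded strong, small or turbid, or absent, seven days after duplicate 3 µl spots are applied to exponential cells in 0.15% agarose.
- Liquid lysis will be judged from the entire fifteen-day curve of infected divided by control fluorescence, starting near 10^6 cells and 10^7 particles per ml.
- Production will be ln(final/initial particle concentration), with increases checked by isolation-host titration against a cell-free control.

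Discordant pairs will be repeated across dilutions, with discrete plaques at high dilution taken as evidence of propagation. Persistent discordance will be classed as assay-dependent, without assigning a cause. Two negatives will mean no detected lysis.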